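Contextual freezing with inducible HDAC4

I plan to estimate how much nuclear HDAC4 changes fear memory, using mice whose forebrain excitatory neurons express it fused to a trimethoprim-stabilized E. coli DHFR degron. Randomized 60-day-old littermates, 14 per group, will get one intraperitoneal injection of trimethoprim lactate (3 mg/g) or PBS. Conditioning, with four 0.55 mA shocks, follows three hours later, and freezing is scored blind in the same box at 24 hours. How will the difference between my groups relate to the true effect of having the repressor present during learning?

A 25 g mouse given 3 mg/g receives 75 mg of trimethoprim lactate. That is 3,000 mg/kg, roughly ten times the upper doses usually used to stabilize this degron, and in the range where acute lethality is a concern. At a solubility of a few tens of milligrams per millilitre, it also means receiving roughly 2 to 3 mL of fluid, or a suspension. As the drug is absorbed over the first hour, the mouse is likely to become seriously ill, while its PBS littermate recovers from a brief handling.

Inside the neurons, trimethoprim protects newly made fusion protein, which should have accumulated by three hours. However, a surviving mouse probably enters the box still unwell, explores less and encodes the context poorly, regardless of HDAC4. Lingering illness the next day could also produce immobility that is scored as freezing. Either effect could be as large as the memory deficit being sought.

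Back in the home cage, the repressor persists for hours as the drug clears, covering the transcription needed for consolidation. It should be declining substantially by testing, so the manipulation spans both acquisition and consolidation. Meanwhile, PBS neurons may contain a little protein that escapes degradation. This would shrink the contrast, but probably matters much less than the dose.

The group difference will therefore not estimate the repressor's effect. Deaths or humane withdrawals are likely, and any freezing deficit among survivors will probably overstate it. The dose should be checked for a decimal error before any injection, and 0.3 mg/g or less piloted for tolerability and for nuclear protein at baseline, 3 and 24 hours. Adding transgene-negative littermates given drug or PBS then allows the genotype-by-treatment interaction to estimate the effect of induced HDAC4.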